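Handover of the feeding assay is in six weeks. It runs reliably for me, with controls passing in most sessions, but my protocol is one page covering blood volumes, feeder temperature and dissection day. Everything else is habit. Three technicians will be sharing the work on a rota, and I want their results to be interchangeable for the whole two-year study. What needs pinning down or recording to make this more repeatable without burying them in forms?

Have each technician watch you and write down what you do, then test the revised protocol by feeding without your help. That exposes the habits.

1. Fix gametocyte age and acceptance criteria, haematocrit, serum pool, and maximum time from incubator to feeder.
2. Fix mosquito age, starvation, feed time and duration, removal of unfed females and holding conditions. Specify your usual lighting from three hours before feeding until the next morning, since darkness then can raise oocyst counts, at least in coluzzii.
3. Standardise staining and blinded counting, with reference photographs.
4. Set control pass limits from your past runs, and reserve enough control antibody and serum for two years.
5. Keep one sheet per session for operator, lots, culture, exflagellation, timings, numbers fed and surviving, individual gut counts and deviations.

Before handover, run three side-by-side feeds from shared cultures. Repeat quarterly, chart controls by operator, and spread study groups across all three people.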